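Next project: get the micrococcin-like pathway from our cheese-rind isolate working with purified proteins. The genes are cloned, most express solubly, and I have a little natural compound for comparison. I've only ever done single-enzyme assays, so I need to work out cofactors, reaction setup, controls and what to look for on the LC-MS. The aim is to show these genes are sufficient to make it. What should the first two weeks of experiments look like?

Spend week one purifying proteins, establishing your standard's retention and MS/MS, and testing thiazole formation (20 Da lost each). Try 50 µL at 25 °C with 20 µM precursor, 2 µM enzymes, 50 mM HEPES pH 8, 100 mM NaCl, 5 mM ATP, 10 mM MgCl2, 0.5 mM TCEP and 20 µM FMN. Rescue insoluble proteins by partner coexpression or MBP fusion.

In week two, add C-terminal tailoring enzymes with oxidized and reduced NAD(P), dehydratases with glutamate, GluRS and tRNA-Glu, and macrocyclase. Run cumulative combinations, sampling at two hours and overnight. If dehydration (18 Da each) stalls, check decarboxylation, then try your isolate's tRNA and GluRS. If cyclized product is 18 Da off, timing may matter, so compare everything together against thiazoles first, with macrocyclase added during or after dehydration.

Sufficiency means matching mass, MS/MS and coelution, with no product in no-precursor and enzyme-omission controls. Inject the standard last to avoid carryover.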